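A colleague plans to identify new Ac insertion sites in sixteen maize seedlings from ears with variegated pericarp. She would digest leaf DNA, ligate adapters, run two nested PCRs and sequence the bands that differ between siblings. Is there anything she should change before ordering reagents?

She should drop the ligation and nesting, since true Ac junctions are recoverable without that extra work. Put the same 19-base 5' tail on an outward Ac primer and on a walker ending in ten degenerate bases and a six-base palindrome. Run about 20 linear cycles annealing at 72°C, then one to three at 55–65°C. Dilute 25-fold and reamplify with the tail primer for 23–29 cycles at 70–72°C. Carry single-primer controls throughout. When only the pair yields bands, she should confirm a few by cloning and sequencing, then screen all sixteen seedlings.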